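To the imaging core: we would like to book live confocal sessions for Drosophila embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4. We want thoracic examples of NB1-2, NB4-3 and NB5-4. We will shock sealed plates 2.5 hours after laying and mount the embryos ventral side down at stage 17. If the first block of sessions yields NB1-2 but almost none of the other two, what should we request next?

We would start with your preparation, because it asks one induction to serve targets with different birth times. A short-lived signal can reach cells that soon become responsive and largely miss those that become responsive later. More microscope time does little for cells that were never marked.

NB1-2 delaminates early, whereas NB4-3 and NB5-4 delaminate late. Judging from which clones turn up, Flybow probably recombines after delamination, often once the neuroblast has divided, and not in the neuroectoderm. Your plan would thus favor NB1-2, and you might wrongly blame our optics for the others.

Please request sessions for two separately shocked batches, each from a one-hour collection at 25°C and each starting with 28 minutes at 37°C. For NB1-2, shock at stages 5–8, hold at 14.5°C for 16–18 hours, and rewarm at 25°C for 5.5 hours. For NB4-3 and NB5-4, shock at stage 11, about 6–7 hours after laying, then allow 20 hours cold and two hours warm. When scoring, allow for missing first-born cells. In particular, NB1-2 clones may never include the TB neuron, so recognize them by their position and other axons, with a dye-labeled reference at hand.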